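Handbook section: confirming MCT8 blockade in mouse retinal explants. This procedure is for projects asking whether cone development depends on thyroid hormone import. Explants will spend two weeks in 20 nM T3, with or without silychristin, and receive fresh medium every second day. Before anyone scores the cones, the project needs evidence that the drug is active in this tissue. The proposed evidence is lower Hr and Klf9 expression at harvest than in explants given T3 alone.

Do not make lower expression a requirement until you have tested it here. In human brain organoids fed periodically with high T3, two to three weeks of silychristin raises T3-responsive transcripts above T3 alone. Mouse retina may or may not follow suit, so begin with a pilot.

1. Prepare T3 wells with and without silychristin, at the project's doses and feeding schedule. A pilot under other conditions might give a different answer.

2. Match the amount of tissue and the medium volume, since both affect how quickly T3 disappears.

3. Incubate both media without explants. These wells account for hormone lost to plastic, inserts or decay.

4. At two weeks, collect medium 48 hours after the last full change and assay T3 by ELISA or LC-MS/MS. Calculate the fraction removed as 1 − (T3 with tissue ÷ T3 without tissue). This gives evidence of drug activity that is independent of gene expression.

5. Check viability, because a dying explant also removes less hormone.

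6. Measure Hr and Klf9 in the same cultures, so that each expression value has a matching measure of hormone loss.

7. Compare the readouts. If healthy treated explants remove less T3 while their transcripts hold steady or climb, score inhibition by T3 loss. You need not explain the transcripts to make that call.

8. If the project must distinguish blocked entry from blocked breakdown, add an iopanoic acid arm and measure 3,3′-T2 and 3′-T1 in the medium by LC-MS/MS. In brain organoids after long exposure, T2 is about 40% of their sum with T3 alone or silychristin and over 90% with iopanoic acid. Let your own reference wells show whether retina separates them too.

Proceed to cone scoring once silychristin reduces T3 loss in viable explants, and keep the qPCR requirement only if the pilot shows expression falling along with it.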